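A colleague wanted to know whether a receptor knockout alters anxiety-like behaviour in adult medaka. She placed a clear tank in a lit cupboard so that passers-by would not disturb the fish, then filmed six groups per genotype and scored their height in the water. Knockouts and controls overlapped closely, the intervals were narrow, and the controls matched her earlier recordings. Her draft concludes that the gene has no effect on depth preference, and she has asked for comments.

The conclusion holds only for fish in the cupboard. In adult zebrafish, enclosing the tank can make a severely bottom-dwelling mutant look normal, plausibly by removing the exposure it overreacts to. Wild types may swim alike either way, so neither her dependable controls nor her narrow intervals exclude this.

She should film fresh groups of both genotypes in two places: uncovered on a table in the middle of the room, and enclosed with overhead light. The tank and water depth should be identical, and brightness as close as possible. The enclosed arm is worth keeping, because other mutants gather at the surface only there.

For each group, she should average occupancy of the top, middle and bottom thirds. She can then estimate knockout minus control in each place and test whether those two differences differ. A negative needs intervals that exclude a meaningful effect in both.

The evidence for masking comes from one zebrafish gene family, and whether medaka respond similarly is unknown. This comparison would check it for her line.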